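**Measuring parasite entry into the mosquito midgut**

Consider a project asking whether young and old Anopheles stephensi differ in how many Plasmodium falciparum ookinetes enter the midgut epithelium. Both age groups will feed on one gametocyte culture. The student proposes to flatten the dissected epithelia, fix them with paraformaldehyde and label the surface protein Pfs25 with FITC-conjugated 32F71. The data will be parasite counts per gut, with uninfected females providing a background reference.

A count of zero is meaningful only if the preparation can show the thing being counted. Here, 32F71 fails to reveal ookinetes in paraformaldehyde-fixed sheets, so both age groups could seem uninvaded while carrying heavy infections. The background reference would look just the same and raise no alarm.

The evidence is slight, coming from a single sheet protocol with strain 3D7A. Fixation may alter the epitope, although poor antibody access or autofluorescence could also be responsible. Other Pfs25 antibodies and other fixatives are worth trying but are not established solutions.

Any sheet stain must therefore begin with a positive control. Infect mosquitoes known to be susceptible, dissect some at 24–32 hours and process them exactly as intended, alongside uninfected guts. Hold the others for oocyst counts on day 10. The stain passes if ookinetes appear within the epithelium and the uninfected guts stay blank. It fails if the sheets are blank and oocysts are numerous. When neither stage is found, the stain remains untested and the feed must be repeated.

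Invasion can meanwhile be measured without an antibody. Blood-fed guts are collected at several times from 24 to 48 hours, with most invading ookinetes expected at 24–32 hours. Each gut is cut completely into 2 µm sections and stained with Giemsa. Every section is examined at 400× and 1000×, and parasites are traced between sections to prevent double counting. Those within the epithelium are scored apart from those yet to enter.

The antibody remains useful for other stages. It detects bloodmeal parasites in homogenate that has been air-dried on coated slides, fixed in ice-cold acetone for 2 minutes and dried again, although their positions are lost. On unfixed whole guts at 56–62 hours, it shows early oocysts in numbers similar to day 10 counts. Neither success proves that it detects invading ookinetes.

The student should compare the ages in serial sections until a sheet stain has passed.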